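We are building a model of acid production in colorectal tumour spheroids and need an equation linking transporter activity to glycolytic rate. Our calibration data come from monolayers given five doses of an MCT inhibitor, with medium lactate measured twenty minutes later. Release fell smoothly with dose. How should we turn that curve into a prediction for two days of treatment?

The twenty-minute sample may have caught cells still filling with lactate. Per unit cell volume,

d[lactate]in/dt = production − P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out),

where P is permeability. Halving P initially halves efflux. Lactate then accumulates, and if production holds, the bracket doubles and efflux recovers. Your curve could therefore exaggerate lasting inhibition.

Production also depends steeply on intracellular pH (pHi). A 0.1-unit fall, from drug or acidifying medium, can cost roughly a fifth, mimicking export limitation. The model therefore needs three inputs.

1. Measure P at each dose. Load cells with a pH dye and 30 mM lactate, then remove lactate with drug present. Multiply the initial pHi slope by separately measured intrinsic buffering capacity, and divide by [H⁺]in × 30 mM × 10^(pHi − loading pH).
2. Measure late output slopes over about 16 hours, tracking pHi. Recheck P at two days.
3. Measure drug-free flux against pHi by varying medium pH.

Make flux proportional to P only if they fall together at constant pHi. Findings are mixed: pancreatic lines can compensate, while breast and osteosarcoma output can stay low, so test your line's tolerance to added lactate.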